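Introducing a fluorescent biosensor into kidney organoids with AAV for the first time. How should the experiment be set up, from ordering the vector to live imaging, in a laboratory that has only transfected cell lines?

Start with a small GFP pilot to confirm the capsid, then order the sensor ready packaged. Make AAV6 your first choice, since it can label much of a kidney organoid from the medium, whereas AAV2 tends to be weak and AAV9 may give nothing. Compare it with AAV2 and optionally AAV-DJ with a CAG promoter, requesting purified stocks of at least 10^12 vector genomes (vg)/mL. The sensor cassette must fit within about 4.7 kb including the ITRs, so large sensors may need a shorter promoter. Get biosafety approval first, store single-use aliquots at −80°C, and use low-binding tubes.

Once tubules have formed, dissociate a spare organoid to count cells. Try 10,000 and 100,000 vg per cell, with three organoids per condition plus untreated controls. For 100,000 cells, the higher dose is 10 µL of a 10^12 vg/mL stock. No transfection reagent is needed. Incubate overnight in 50 to 100 µL of heparin-free medium, then top up and feed normally. Look at three days and assess at five to seven, staining sections with LTL and podocalyxin to identify labelled cells, since coverage may vary with depth and cell type. Recheck with the sensor itself, keeping the lowest dose that labels enough cells without harming them.

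For imaging, immobilise organoids in a little Matrigel on coverslip glass, and use a confocal at 37°C with CO2 and phenol red-free medium. Keep laser power low and stay within the outer 50 µm or so. Record five minutes of baseline, then vehicle, your stimulus and a known maximal activator. Testing the sensor plasmid in your usual cell line first lets you settle these settings cheaply.

If you need uniform labelling, or deeper labelling than the pilot achieves, a stable iPSC line is better.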